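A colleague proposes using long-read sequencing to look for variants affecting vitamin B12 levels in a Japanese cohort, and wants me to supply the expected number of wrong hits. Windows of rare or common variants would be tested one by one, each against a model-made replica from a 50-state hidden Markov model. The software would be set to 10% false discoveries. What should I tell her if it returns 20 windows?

I must run her pipeline on traits with known causes before quoting any number. I'll simulate a few hundred on a typical 200 kb of her long-read genotypes, filtered as usual. Each run gets the fraction of its hits that contain no causal variant, or zero if it has no hits, and I'll average rare and common variants apart. If hits hardly appear, I'll use bigger effects.

The reason is that these replicas, called knockoffs, overshoot the false discovery target for both classes when windows are tested singly in simulated European-like sequences. Real Japanese genomes might or might not do the same. If they do, answering "two" would oversell her list.

Two stands if both averages come in at or below 10%, give or take simulation error. Failing that, I'll first try what holds the target in the European-like simulations. That means keeping one variant per cluster at |r| > 0.75 and jointly making five knockoff sets by sequential regression on neighbours and their knockoffs, with permuted residuals added back. Then I'll repeat the simulation and send her the rate it gives.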